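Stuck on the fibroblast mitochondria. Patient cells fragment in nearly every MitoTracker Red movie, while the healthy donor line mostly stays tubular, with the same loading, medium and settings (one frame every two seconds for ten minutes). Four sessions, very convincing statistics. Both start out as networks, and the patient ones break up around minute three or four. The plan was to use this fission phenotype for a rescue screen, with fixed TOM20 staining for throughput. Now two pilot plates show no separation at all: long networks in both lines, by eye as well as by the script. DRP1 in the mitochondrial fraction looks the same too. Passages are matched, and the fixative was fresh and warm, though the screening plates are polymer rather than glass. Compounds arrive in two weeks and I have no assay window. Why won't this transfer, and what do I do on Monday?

Most likely the imaging is causing the fragmentation. Both lines start as networks, and the patient cells only break up after minutes of illuminating MitoTracker Red, a photosensitizer. Identical settings only control for light damage if both lines are equally sensitive to it. Otherwise the artifact recurs every session and gives convincing statistics. Your TOM20 and DRP1 results agree that there's no difference at rest. The patient cells may really be more stress sensitive, or may simply take up more dye. The polymer is an unlikely culprit.

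On Monday, run these in both lines:

- Film one field as usual, then immediately snap distant, unexposed fields. Fix and stain that dish for TOM20. Fragmentation confined to the filmed field implicates light, and shows that your fixation and script can detect it.
- Take only the first and last frames of a ten minute run, and separately try a quarter of the power. Light damage should come later or disappear.
- Compare first-frame brightness in your existing movies. If patient cells are brighter, titrate the dye to match and see whether the difference survives.
- Fix undyed cells on glass and polymer to settle the plate question.

Also seed plates for a dye-free challenge on Tuesday. I'd start with hydrogen peroxide at 25 to 400 µM and FCCP at 0.5 to 10 µM, for 30 and 60 minutes, then stain for TOM20. You want a dose that fragments patient cells while sparing the donor. If one works, repeat it on two days with at least 16 wells per condition, aiming for a Z′ near 0.5. Add more donors or, ideally, a corrected patient line, since two fibroblast lines can differ for reasons unrelated to disease.

If only light separates them, use dye plus a timed LED exposure before fixing, or screen a smaller set live. Expect antioxidants and light-absorbing compounds among the hits, along with compounds that reduce dye uptake.

If there's no reproducible window by the middle of week two, leave the compounds frozen and try a readout closer to the defect, such as growth in galactose.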